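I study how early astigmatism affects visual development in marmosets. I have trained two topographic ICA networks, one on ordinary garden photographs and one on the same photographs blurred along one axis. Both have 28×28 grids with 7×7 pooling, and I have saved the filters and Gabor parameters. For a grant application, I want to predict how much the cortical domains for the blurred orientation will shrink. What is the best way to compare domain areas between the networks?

The prediction depends on your normally trained network having marmoset-like domains to begin with, and its grid cannot tell you that. Marmoset V1 follows the visual field smoothly, so a cortical domain should correspond to a region of that field. Your networks arrange units by energy correlation and have no global retinotopy. Patches that look distinct on the grid can lie on top of each other in the image, with coverage still looking excellent.

Treat each network separately, starting with the control. Reject any Gabor fit whose mean absolute error exceeds 12.5% of its filter's range. Then make the essential plot, with every retained unit at its fitted center in the image patch and a cyclic color for its orientation modulo 180°. Avoid smoothing, which can manufacture patches. Show the grid too, but judge from this plot.

Next, form K equal orientation classes for each of K = 4, 5 and 6. For a class containing M units, tile the region with B equal bins, where B is roughly M, and record the proportion p of centers in each. Compute D = Σ p log(pB), omitting empty bins. This measures departure from a regular lattice. Generate 10,000 uniformly random sets of M points in that region and locate your D among theirs. Use each class's own M, since blur may change the class sizes.

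An unremarkable D gives no evidence of domains, and one below the fifth percentile indicates the opposite of clustering. An elevated D could reflect crowding of all the centers, which you can control for by reassigning orientations at random among them. Verify as well that simulated domains are detected at your number of units and field size, with realistic positional scatter.

Standard topographic ICA will probably fail, and changing the pooling width is unlikely to rescue it, although you should check with your own photographs. Compare domain areas only if domains exist in visual space. Otherwise, report how blur changes the proportion of units at each orientation, and predict shrinkage with a model whose smooth retinotopy you have verified.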